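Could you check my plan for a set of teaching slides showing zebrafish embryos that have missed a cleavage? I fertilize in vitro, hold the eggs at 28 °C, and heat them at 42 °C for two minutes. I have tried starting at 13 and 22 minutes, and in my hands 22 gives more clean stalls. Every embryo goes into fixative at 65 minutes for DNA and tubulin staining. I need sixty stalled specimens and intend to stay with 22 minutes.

Stay with 22 minutes. Choosing by stall counts causes trouble when the embryos have to grow up. Many that stall cleanly are abnormal or dead a day later, and that outcome depends on the stage heated. Someone raising larvae would aim for the short interval after pronuclear fusion and before prophase, near 18 minutes, and score later health.

Your embryos are all fixed at 65 minutes, so there is no later development to lose. The clean stall is itself your product, and you are already counting it.

1. Work out your usable fraction by dividing clean stalls by all embryos treated at 22 minutes. Divide sixty by that fraction to get the number to treat, and add some spares for losses during staining and mounting.
2. Fertilize each clutch in vitro, start the timer when you activate the gametes with water, and hold the embryos at 28 °C. Set aside unheated siblings.
3. Put the rest in a mesh-bottomed tube. Transfer it to 42 °C at 22 minutes and back to 28 °C at 24 minutes, so that heating begins and ends sharply.
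4. Inspect the embryos at 35–45 minutes and again at 50–60 minutes. Collect those one division behind their siblings, and note which cleavage they missed for the slide labels.
5. Discard any with irregular furrows or acellular patches, since these would confuse students.
6. Fix the selected embryos and controls together at 65 minutes, and stain them in parallel. Mount controls from the same clutch beside the stalled specimens.
7. Record the numbers treated, selected and successfully mounted, and repeat with further clutches until you have sixty.

Label the slides as cleavage stalls after heat shock, with the start time and fixation time. You do not need a new timing series for this job.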